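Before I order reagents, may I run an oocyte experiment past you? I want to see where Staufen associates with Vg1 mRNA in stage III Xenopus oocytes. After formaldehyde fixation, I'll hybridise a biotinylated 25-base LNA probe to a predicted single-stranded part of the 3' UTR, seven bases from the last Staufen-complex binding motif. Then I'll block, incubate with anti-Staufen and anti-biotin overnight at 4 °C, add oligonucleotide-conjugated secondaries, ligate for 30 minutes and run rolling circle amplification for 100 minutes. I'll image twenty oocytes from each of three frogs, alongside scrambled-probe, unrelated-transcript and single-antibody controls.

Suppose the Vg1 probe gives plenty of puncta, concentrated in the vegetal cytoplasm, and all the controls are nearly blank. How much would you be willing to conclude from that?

I start from the fact that in situ proximity ligation was developed for thin cells and sections, where reagents get in, light gets out and background is low. A stage III oocyte is roughly half a millimetre across and is accumulating autofluorescent yolk and stored biotin. Could endogenous biotin beside vegetal Staufen produce these puncta? It would do so equally with the scrambled probe, so that nearly blank control dismisses it, along with autofluorescence.

Thickness also makes me wonder about access. Antibodies and enzymes may undersample the deep interior of a whole mount. To invent a vegetal concentration, though, access would have to strongly favour that side, and I see little reason for that. Pigment is still light and fairly even at this stage, too. I would compare the poles at matched depths and avoid interpreting an empty centre without sections.

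Then there is the seven-base gap. Could Staufen block the probe, or the probe displace Staufen? Crosslinking comes first, which limits displacement, and either effect would remove signal. Plentiful specific puncta show that many complexes remain detectable. Masking would have to be strong and selective for the animal side to create this pattern, which seems unlikely when Vg1 is known to move vegetally at this stage.

I would conclude that Staufen lies within a few tens of nanometres of the Vg1 3' UTR, predominantly in the vegetal cytoplasm, as expected for a shared localisation complex. That doesn't establish direct contact with the motif or greater occupancy per transcript there, but it answers your question, and I would order the reagents.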